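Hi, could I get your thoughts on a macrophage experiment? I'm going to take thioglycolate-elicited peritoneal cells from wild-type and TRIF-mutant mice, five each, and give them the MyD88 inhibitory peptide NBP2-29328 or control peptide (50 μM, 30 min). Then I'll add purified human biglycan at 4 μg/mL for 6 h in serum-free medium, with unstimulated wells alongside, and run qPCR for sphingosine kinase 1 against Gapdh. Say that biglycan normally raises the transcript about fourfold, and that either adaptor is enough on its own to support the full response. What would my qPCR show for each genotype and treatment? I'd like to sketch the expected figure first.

Biglycan signals through TLR2 and TLR4, with MyD88 serving both and TRIF serving TLR4. Your peptide carries a cell-penetrating sequence and blocks MyD88 dimerization. Thirty minutes is a short pretreatment, but such peptides enter cells quickly, so leave it in throughout stimulation. Because either adaptor suffices, induction falls only when both are disabled.

Sketch all unstimulated bars at 1. With biglycan, draw about fourfold for wild-type with control peptide, wild-type with inhibitor, and TRIF-mutant with control peptide. Only the TRIF-mutant cells with inhibitor should drop toward 1, with any remaining induction reflecting how incomplete the peptide's block is.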